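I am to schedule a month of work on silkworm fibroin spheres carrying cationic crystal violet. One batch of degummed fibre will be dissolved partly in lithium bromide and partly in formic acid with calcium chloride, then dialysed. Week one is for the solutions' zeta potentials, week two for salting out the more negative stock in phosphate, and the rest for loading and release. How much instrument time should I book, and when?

Uneven degumming is the familiar trouble with fibroin, but both stocks come from the same degummed batch. What bothers me is that the timetable eliminates a candidate before the structure we care about has formed. A protein's solvent history can persist in its conformation, and probably influences which side chains finish on a particle's exterior. Charge in solution may then be a poor guide to charge afterwards.

My two solvents supply the different histories, and the week-one cut could commit the rest of the month to the weaker carrier. Recombinant silk gives reason to worry: extracted with acid and kept away from guanidine, it can be less negative than heat/guanidine material in solution, yet give spheres twice as negative with about 1.7 times the doxorubicin. That is slender evidence from a different protein and cargo, so I can only suspect a reversal here.

I will book a second zeta session and an electron microscope slot for week two, and postpone the choice until then. Both stocks, at equal concentration, will go into ten volumes of 2 M potassium phosphate at pH 8 as a starting condition, and I will read the washed spheres in 10 mM NaCl. I also need one night to incubate 1 mg of each in 1 ml of 25 µg/ml dye, alongside a neutral compound, and the spectrophotometer next morning for the supernatants. The release slots will go to whichever spheres actually load more.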